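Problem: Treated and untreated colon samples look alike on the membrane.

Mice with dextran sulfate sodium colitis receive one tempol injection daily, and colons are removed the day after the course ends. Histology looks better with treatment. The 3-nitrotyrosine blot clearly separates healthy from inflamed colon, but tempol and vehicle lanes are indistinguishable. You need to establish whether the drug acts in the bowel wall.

The usual response is to rerun the lysates, but no blot can recover an effect that ended before harvest. In inflamed mouse skin, tempol suppresses this signal within half an hour, and it rebounds by the next day despite continuing benefit.

Dose a fresh cohort and snap-freeze colon about 30 minutes after injection. Because the timing in colon is unverified, also pilot intermediate and pre-dose collections. Compare each with identically timed vehicle controls. A decrease confined to the early samples indicates a real but temporary action.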